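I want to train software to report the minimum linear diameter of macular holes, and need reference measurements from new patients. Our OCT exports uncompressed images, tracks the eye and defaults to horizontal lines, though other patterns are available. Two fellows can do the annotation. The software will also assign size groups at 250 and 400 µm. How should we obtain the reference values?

Start with the default's single orientation. When an elongated object can point anywhere, viewing it along one axis tends to shorten it, and collecting more examples preserves that bias.

About three quarters of macular holes are widest off the horizontal. Labels from a standard raster would run roughly 13% low, teaching your software to put borderline holes in the smaller group while agreeing well with your fellows.

The value you want is the waist of the hole in its widest meridian. Acquire about 24 radial sections, manually centred on each hole, and discard any decentred set. Have the fellows find the widest meridian in the 1:1 µm display and mark the narrowest gap there, parallel to the pigment epithelium and clear of any operculum. Use those gaps as your labels.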